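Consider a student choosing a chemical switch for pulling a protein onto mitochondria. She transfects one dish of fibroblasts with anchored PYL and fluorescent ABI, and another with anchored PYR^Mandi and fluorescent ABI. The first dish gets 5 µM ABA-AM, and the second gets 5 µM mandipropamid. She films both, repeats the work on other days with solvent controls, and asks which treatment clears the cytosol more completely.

You may remember that these two receptors are relatives. PYR^Mandi is a remodeled abscisic acid receptor, and the remodeling left a little of the old response. Put both receptors in one cell, add micromolar ABA-AM, and some ABI binds the engineered receptor when you meant it all for PYL. In that arrangement you would lower the ABA-AM until the stray binding was tolerable.

Now look at what is in her dishes. The cells given ABA-AM contain no PYR^Mandi, and the cells containing PYR^Mandi never see ABA-AM. Each has one receptor and receives the matching ligand, so there is no unintended receptor to capture the cargo. Cutting the dose would gain her no selectivity.

She should do the ordinary comparison. For each cell, she subtracts background, corrects for bleaching, and divides the final cytosolic intensity by the starting intensity. One minus that ratio is the fraction cleared. She then compares cells with similar expression levels, checks that solvent alone moved nothing, and picks the treatment that clears more.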